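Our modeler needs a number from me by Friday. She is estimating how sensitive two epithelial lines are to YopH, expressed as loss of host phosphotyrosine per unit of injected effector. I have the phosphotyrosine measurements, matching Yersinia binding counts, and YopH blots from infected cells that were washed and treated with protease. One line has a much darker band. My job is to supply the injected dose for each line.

Ordinarily I would use band intensity as dose, but protease also spares YopH from internalized bacteria. Uptake can differ severalfold at equal binding, making one line look falsely insensitive. Pooled colony counts would hide this.

On matched slides, I will stain external bacteria, then fix, permeabilize and stain all bacteria in another color. Those with only the second color are internal. I will count each population per cell and compare their between-line ratios with the band ratio. If YopH follows internal counts, I cannot give her these bands as injected doses.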